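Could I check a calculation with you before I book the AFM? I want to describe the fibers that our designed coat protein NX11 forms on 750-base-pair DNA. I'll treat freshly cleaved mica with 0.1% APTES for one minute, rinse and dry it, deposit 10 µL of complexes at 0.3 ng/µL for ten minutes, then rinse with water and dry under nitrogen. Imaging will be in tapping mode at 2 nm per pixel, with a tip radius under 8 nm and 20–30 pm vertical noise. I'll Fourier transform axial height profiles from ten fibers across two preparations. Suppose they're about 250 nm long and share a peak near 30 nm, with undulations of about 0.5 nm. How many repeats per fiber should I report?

The undulations are only 0.5 nm high, so my first thought is whether the support or the DNA could produce them. Cleaved mica is atomically flat, with a lattice spacing of about 0.5 nm. APTES adds some roughness, typically a couple of tenths of a nanometer, but it is irregular and wouldn't give the same 30 nm peak along separate fibers from two preparations. DNA's helical repeat is about 3.5 nm, nearly ten times too short and too fine for your sampling and tip. So the periodicity can reasonably be assigned to the coated fiber.

The measurement is comfortable, too. You have 15 pixels per period, a tip sharp enough to follow it, and a signal roughly 20 times the noise. The length also fits, since 750 base pairs at 0.34 nm each gives 255 nm.

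That leaves 250 divided by 30, or 8.3. Report about eight repeats per fiber, give or take one for the ends and the Fourier resolution, with a period near 30 nm.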